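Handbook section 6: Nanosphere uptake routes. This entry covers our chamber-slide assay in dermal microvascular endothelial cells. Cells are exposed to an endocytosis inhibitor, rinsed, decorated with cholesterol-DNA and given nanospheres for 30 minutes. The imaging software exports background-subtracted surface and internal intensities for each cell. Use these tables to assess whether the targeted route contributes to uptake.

1. Expect both intensities to decrease, because pretreated cells can bind fewer spheres even through synthetic anchors.
2. Divide each mean by its own vehicle mean, because the dyes differ in brightness.
3. Read the surface ratio first. Supporting evidence is limited, so measure the loss in every run.
4. Suspect blocked entry when the internal ratio is substantially lower. Matching declines could come from poor attachment alone.
5. Before assigning a route, compare with vehicle cells given fewer spheres to match the surface signal, because uptake is not proportional to binding.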